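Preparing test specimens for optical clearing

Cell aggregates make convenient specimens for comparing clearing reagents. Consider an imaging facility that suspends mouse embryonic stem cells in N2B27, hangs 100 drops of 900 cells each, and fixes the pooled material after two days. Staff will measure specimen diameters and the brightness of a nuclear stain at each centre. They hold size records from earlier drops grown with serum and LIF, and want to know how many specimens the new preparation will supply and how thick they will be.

A quick estimate of 100 matching specimens would be too low in number, too high in thickness and wrong about uniformity. With serum and LIF, a drop produces a single aggregate. In N2B27, the same number of cells usually ends up divided among several of different sizes. A reagent could then appear to clear well merely because its specimens were thin.

The supporting evidence is limited and gives no dependable multiplier, so the preparation must be calibrated. Shortly before harvest, image about ten drops in place and find the mean aggregate count, k. The supply is 100 × k × the fraction recovered, and the average specimen starts from at most 900/k cells. For equal spheres, diameter scales as k^(-1/3), so three per drop would each be about 70% as wide as one. Real specimens vary, so record every diameter and compare reagents at matched sizes.

Where uniform specimens are essential, seed counted cells into non-adherent, round-bottomed 96-well plates. There, cells in N2B27 do coalesce. Verify one aggregate per well at 48 hours, and keep them apart until fixation.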